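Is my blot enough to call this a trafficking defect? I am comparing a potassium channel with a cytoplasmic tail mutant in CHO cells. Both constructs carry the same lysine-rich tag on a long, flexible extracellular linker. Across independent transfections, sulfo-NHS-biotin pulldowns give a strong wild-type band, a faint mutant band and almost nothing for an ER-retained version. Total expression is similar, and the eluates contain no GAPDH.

Surface biotinylation is the standard test, and its weakness is that a protein lacking accessible extracellular lysines can look absent even when delivered. That matters when the few available lysines are buried, salt-bridged or pressed against the membrane, or when a mutation disturbs them.

Your constructs share an exposed, lysine-rich tag, the mutation is cytoplasmic, and wild type labels far above the retained control. Go ahead as usual. Divide each pulldown signal by its input, normalize to wild type, and average across transfections. The faint band supports reduced surface expression.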